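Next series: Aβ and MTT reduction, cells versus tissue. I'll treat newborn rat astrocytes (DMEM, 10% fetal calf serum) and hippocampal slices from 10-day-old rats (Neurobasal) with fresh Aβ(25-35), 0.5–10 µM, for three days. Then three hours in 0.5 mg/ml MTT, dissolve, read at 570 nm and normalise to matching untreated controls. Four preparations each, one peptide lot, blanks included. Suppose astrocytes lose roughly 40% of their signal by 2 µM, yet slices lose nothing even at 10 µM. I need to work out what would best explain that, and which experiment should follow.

Could the media explain it? Serum proteins bind Aβ and should, if anything, protect the astrocytes, which is the wrong direction. Dissociated neurons also respond to Aβ in Neurobasal, so that medium is unlikely to abolish the effect at five times the dose.

Aβ lowers monolayer MTT readings largely by accelerating formazan export as surface crystals, which limits further reduction without requiring cell death. Cells embedded in tissue may handle formazan differently or receive less peptide.

Tissue organisation is therefore the best explanation. Next, I'll compare intact slices with cells dissociated from matching hippocampi, both in Neurobasal, imaging formazan crystals and labelled Aβ to distinguish altered dye handling from poor access.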